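Given 500 µM arsenite, prostate cancer cells gather RNA and protein into stress granules. In cells treated with an androgen receptor blocker, knocking down that receptor delays the gathering, but only under much gentler stress. The customary dose probably overwhelms any need for the receptor's help.

Microbiologists meet something similar in Mycobacterium marinum. Restoring the deleted genes for EsxA and its partner can rescue growth inside amoebae while EsxA remains undetectable, probably because a trace is enough. In both cases, an outcome at its upper limit conceals a large shortfall.

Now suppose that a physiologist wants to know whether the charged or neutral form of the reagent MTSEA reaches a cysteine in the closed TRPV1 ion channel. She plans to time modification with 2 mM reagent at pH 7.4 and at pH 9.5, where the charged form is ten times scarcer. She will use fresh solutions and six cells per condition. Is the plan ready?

It too relies on one ample dose, and a response with input to spare says little about how much has been removed. The reagent corresponds to the heavy stress or abundant EsxA, and modification speed to granules or growth.

At one TRPV1 site, that speed is indeed nearly saturated, probably because the reagent waits for the protein to uncover the cysteine. A tenfold drop in the charged form slows modification only about twofold, and making the cysteine more reactive with alkali need not hasten it. Expecting tenfold slowing, she could reject the correct form.

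She should therefore add 0.1 mM reagent at each pH. For each form, she should plot the reaction's time constant against the reciprocal of that form's concentration, without forcing the line through zero. The intercept estimates the shortest achievable time constant, and the form to favour is the one that orders all four conditions along a single rising line.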